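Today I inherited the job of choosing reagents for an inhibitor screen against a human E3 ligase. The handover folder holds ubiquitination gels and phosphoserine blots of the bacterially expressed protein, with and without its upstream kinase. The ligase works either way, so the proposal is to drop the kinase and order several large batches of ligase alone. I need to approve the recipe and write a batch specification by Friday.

Before I sign, what does "works either way" establish? Only that added kinase is unnecessary for this batch. The bacteria may have phosphorylated the ligase enough to activate it. If so, our screen would depend on a modification nobody controls, and later batches might behave differently. The evidence for such host activation is slim, but checking is cheap.

I will keep some protein as purified and give some lambda phosphatase with 1 mM MnCl₂ for two hours at 30°C, using enough that more enzyme removes no further signal. A mock tube gets identical handling. After purifying the phosphatase away, I will add ATP and either our kinase or its inactive mutant. Every sample needs a phosphoserine-to-tag ratio and an activity measurement at equal ligase input.

Should signal and activity fall together and return only with working kinase, I will specify a controlled phosphorylation step and a check on each batch. Should verifiably stripped ligase remain fully active, the kinase can go. Loss without rescue might just mean I damaged the protein, so the order would have to wait.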